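A hasty reader of a gasdermin D blot would count everything near 30 kDa as the pore-forming fragment of this cell-death protein. Infected macrophage-like cells can, however, contain two fragments of almost equal size, only one matching that form. Measuring them together overstates activation. Any size window can similarly pool the wanted molecule with an unwanted one.

Exercise.

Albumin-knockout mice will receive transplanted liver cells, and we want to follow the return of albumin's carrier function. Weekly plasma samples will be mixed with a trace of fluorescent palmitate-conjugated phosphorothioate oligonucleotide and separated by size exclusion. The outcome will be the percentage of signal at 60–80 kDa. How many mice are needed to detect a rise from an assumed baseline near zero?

Solution. The outcome is a size window, so it includes every carrier that fits inside. Albumin corresponds to the wanted fragment, and similarly sized binders to its companion. The assay would overstate albumin's contribution, making failed grafts look functional and leaving little room for a rise. Whereas a good gel resolves the fragments, this column cannot be relied on to separate the carriers.

No sample size can yet be justified. Limited evidence indicates that such a conjugate stays mainly at 60–80 kDa without albumin, instead of passing to lipoproteins. Histidine-rich glycoprotein, a scarce but tight binder of the oligonucleotide itself, is the unconfirmed candidate.

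First profile untreated knockout plasma. Measure albumin by immunoassay, along with histidine-rich glycoprotein, transferrin and lipoproteins. Give each carrier a weight, w, equal to site concentration over Kd, and estimate albumin's share as w/(1 + Σw). Validate the assignment by depletion and add-back, then calculate animal numbers from that share's variability.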